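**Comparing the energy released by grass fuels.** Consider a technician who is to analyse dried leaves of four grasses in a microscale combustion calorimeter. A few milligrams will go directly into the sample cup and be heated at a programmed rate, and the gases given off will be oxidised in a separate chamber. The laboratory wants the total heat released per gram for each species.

Direct loading is correct here. Sample position becomes a difficulty when ignition is timed on a 500 W epiradiator: grass on the disc is seen, informally, to flame at once, and lifting it 1 cm on wire mesh provides a delay to compare.

Total heat release involves no such timing. The calorimeter calculates heat release rate from oxygen consumption, and the total is its integral over the run, expressed per gram of starting material. A raised mesh would contribute nothing. The technician should weigh the leaves into the ordinary cup and run the standard programme.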